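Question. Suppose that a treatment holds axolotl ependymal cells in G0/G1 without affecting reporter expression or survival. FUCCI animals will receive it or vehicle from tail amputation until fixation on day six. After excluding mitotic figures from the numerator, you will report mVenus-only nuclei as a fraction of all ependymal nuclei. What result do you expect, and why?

Model answer. Reporter silencing could distort such a count, but expression is stated to be unaffected. The design does rely on colour to identify a stage, and any signature shared by two stages overcounts the one it is named for. Axolotl FUCCI can be double-positive both at G1/S and from G2/M through mitosis. Evidence across laboratories is mixed, so anyone counting G1/S should check with EdU spanning G2, which should label the G2/M cells and leave G1/S cells unlabelled.

That ambiguity matters only if the answer depends on which stage a double-positive nucleus occupies. Here, either kind belongs in the denominator and neither enters the numerator. Reassigning every one of them would change nothing.

The mVenus-only fraction should therefore be higher in treated cords, because control cells leave G0/G1 during regeneration. Score by colour as planned, and compare one fraction per animal.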